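If you study reverse transcriptase, you naturally assume that a band of the right length means the enzyme has jumped from its starting template to the one you offered. But it also jumps to spare starting templates, making equally long products. Length lumps them together, and you overcount until you sequence the band.

Now take a job in imaging.

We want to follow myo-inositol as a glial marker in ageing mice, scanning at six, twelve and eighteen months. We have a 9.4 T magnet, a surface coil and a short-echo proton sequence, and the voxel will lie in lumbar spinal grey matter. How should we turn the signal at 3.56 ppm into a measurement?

Again we have one coordinate, and whatever shares it will swell our total. For band length, read chemical shift. For the unwanted product, read glycine, which happens to be abundant here. Integrate the peak and you'll overstate myo-inositol, and perhaps call a glycine change glial ageing.

Glycine appears to be this peak's main contributor, so a rise alone doesn't demonstrate gliosis. We can't cut out a peak and sequence it, but we can model it. Put both compounds in the basis set from the first scan, and fit to 4.2 ppm to include myo-inositol's 4.06 ppm signal. Require Cramér-Rao bounds within about 15%, and be prepared to report that myo-inositol couldn't be measured.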